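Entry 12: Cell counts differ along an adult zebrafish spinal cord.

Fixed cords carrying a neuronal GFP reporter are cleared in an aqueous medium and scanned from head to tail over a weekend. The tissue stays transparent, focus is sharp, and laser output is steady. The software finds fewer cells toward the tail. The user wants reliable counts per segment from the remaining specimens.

**Possible cause.** The tail was imaged last. GFP weakens both under illumination and while standing at room temperature, so reducing power may not suffice. Repeat the first tile at identical settings to look for dimming.

**Remedy.** Supplement the medium with EDTP (Quadrol) at 1 g per 99 g to brighten GFP and slow its decline. Do not confuse it with EDTA or assume that ascorbate will substitute.

Recheck the refractive index. Incubate delipidated cords at 25 °C, protected from light, and renew the solution daily until they are clear. Mount them in 2% agarose made with that solution, setting it at 4 °C. Maintain 1% EDTP in the chamber as well, or it will leach out.

**Confirmation.** Expect partial protection, and keep exposures short. Evidence for long runs is limited, so try spare cord sections over a weekend alongside untreated and pH-matched controls. Divide ending intensity by the equilibrated starting intensity, both corrected for background. Leave some areas unlit between those readings to assess storage loss, and check for swelling or shrinkage.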